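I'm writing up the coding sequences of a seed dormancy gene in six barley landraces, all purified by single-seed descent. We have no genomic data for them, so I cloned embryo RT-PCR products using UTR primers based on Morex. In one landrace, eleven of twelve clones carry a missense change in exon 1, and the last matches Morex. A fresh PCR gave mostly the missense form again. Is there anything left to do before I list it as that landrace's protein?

Yes, find out whether that majority survives a change of forward primer. Your landrace could have two first exons joined to the same downstream exons, with only one carrying the substitution. Differences between their 5′ UTRs can let a minor transcript dominate the clones, and your repeat PCR would share that preference.

Add a non-overlapping forward primer, so that one sits close to the start codon and another lies farther up the UTR. Pair each separately with the existing reverse primer in all six landraces. Clone all band sizes, read roughly a dozen inserts per reaction, and keep the counts apart.

Save the Morex-like clone. A distinctive UTR would suggest another copy, and the new primer may recover it again. If it recurs or the majority shifts, sequence the genomic region, extending many kilobases upstream, and locate both forms before listing them. Then survey the landraces by copy-specific genomic PCR, confirming absences by sequencing.

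To claim that either transcript predominates in embryos, use 5′ RACE from a shared exon, which needs no gene-specific forward primer.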